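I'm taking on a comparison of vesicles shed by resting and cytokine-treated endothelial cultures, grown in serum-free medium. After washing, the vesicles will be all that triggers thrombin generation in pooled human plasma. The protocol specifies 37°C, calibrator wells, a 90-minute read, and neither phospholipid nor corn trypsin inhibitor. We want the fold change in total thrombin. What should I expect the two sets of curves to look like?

Serum vesicles would normally be the first suspect in culture work, but this medium has no serum.

What catches my attention is that the denominator of my ratio is probably a very faint activator, tested in a fluid that resists activation. A strong input can outrun an inhibitor, whereas a faint one is held back, so its response is delayed, unsteady and liable to overrun the clock. Assay quality then differs between the very groups being compared.

For washed blood vesicles, the resistance comes from tissue factor pathway inhibitor (TFPI). I can only suspect that it carries over to cultured ones, whose strength I don't know. My guess is that cytokine-treated cells will give earlier, tidier curves, and resting cells will give late ones with no end. I'd then have no denominator, and keeping only the resting preparations that finished would understate the fold change.

The protocol's omissions won't rescue such samples, since they need TFPI itself taken out of action. I'll test resting-cell vesicles first, in plasma split into two portions. One stays untreated, and the other gets inhibitory anti-human TFPI antibodies, initially 100 µg/mL, for 15 minutes at 37°C. Each needs its own calibrator and blank. I'll draw that plasma into low-contact-activation citrate tubes to limit self-triggering. If blockade gives complete, repeatable curves and the blank stays level, I'll use it for both culture conditions.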